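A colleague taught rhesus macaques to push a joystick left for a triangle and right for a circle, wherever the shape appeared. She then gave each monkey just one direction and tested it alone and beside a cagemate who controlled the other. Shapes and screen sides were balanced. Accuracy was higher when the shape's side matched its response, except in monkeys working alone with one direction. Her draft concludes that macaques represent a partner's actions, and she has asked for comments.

Most reviewers would reach for the compatibility-by-condition interaction, but it can be significant for an empty reason. A monkey trained only to choose may push on every solo trial, scoring 50% at both compatibility levels. She should first tabulate, per monkey and condition, pushes to its own shape and to the other. If both rates approach 100%, the control is uninformative. She should then reward withholding with central shapes until responding is selective, and retest. The effect may then appear without a cagemate, although laboratories report mixed results and only her retest can tell.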